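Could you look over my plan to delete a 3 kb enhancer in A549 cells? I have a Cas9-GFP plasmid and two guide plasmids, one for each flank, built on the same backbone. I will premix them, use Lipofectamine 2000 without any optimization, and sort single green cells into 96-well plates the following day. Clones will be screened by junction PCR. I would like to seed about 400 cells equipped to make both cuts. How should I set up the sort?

Green reports Cas9 but does not establish that either guide is expressed. In this kind of transfection, only about half of expressing cells detectably express all three plasmids. I would proceed like this:

1. Add eCFP to one guide plasmid and mCherry to the other.
2. Keep total DNA at 2 µg per million cells. Tripling DNA and lipid will not enlarge the complete share.
3. Run a pilot with three single-plasmid samples for unmixing and three two-plasmid samples, each setting the gate for its absent color.
4. In the full mix, measure triple-positive cells both as a share of green cells and as a fraction, f, of all live cells.
5. Prepare at least 400/f live cells, with a generous margin for sorting losses.

Whether three-color sorting yields more deletion clones than GFP sorting is an open question, and either needs your junction PCR. If the pilot's share among green cells is high enough that you can afford the extra wells, sort on GFP and seed 400 divided by that share. If not, seed 400 triple-positive cells.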